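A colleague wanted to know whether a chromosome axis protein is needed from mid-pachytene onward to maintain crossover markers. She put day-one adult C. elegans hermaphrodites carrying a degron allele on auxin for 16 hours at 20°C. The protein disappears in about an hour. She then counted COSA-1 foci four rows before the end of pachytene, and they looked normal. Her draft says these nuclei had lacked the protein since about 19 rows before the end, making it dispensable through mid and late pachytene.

The exposure is too short to support that conclusion. The draft assumes one row per hour, an average from nucleotide labeling that hides how much nuclei slow down. Counting back from the end of pachytene, they move about 0.57 rows per hour in the last 12 rows, 0.79 between rows 12 and 20, and 1.2 earlier on.

Subtracting the depletion lag leaves 15 hours without protein. Traveling from row 12 to row 4 uses 8 ÷ 0.57, or 14, of those hours. The remaining hour adds less than a row, so the scored nuclei lost the protein near row 13. They crossed nearly all of mid-pachytene with it present.

She should repeat the experiment as follows.

1. Take row zero as the place where rows narrow to two nuclei. Set the start at row 20 and keep scoring at row 4.
2. Divide each stretch by its own rate and add the times: 8 ÷ 0.79 + 8 ÷ 0.57 is about 24 hours.
3. Add the lag, giving 25 hours on auxin.
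4. Count pachytene rows in age-matched gonads at both onset and dissection. Pachytene lengthens with age, so report fractional positions against both lengths.
5. Check the speeds on auxin. Photoconvert about three rows of Dendra2-tagged H2B with 405 nm light, recover the worms, and image about 10 hours later. Divide the shift of the band's center by the elapsed time. Measure the two regions separately, with at least five gonads each and biological replicates.

The check is worthwhile because the rates rest on limited data from untreated hermaphrodites, and losing an axis protein could alter progression. If she cannot calibrate, she should bracket with 22, 25 and 28 hours. For now, her result speaks only to late pachytene.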